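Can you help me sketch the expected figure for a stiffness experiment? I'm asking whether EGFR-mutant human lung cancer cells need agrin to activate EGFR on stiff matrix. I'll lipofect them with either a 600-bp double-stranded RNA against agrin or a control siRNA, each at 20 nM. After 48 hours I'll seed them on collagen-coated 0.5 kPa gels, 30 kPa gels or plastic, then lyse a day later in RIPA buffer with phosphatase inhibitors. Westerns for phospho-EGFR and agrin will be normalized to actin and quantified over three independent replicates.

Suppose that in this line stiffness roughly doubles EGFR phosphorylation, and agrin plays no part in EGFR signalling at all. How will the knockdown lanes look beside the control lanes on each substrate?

If agrin plays no part, my first sketch has matching knockdown and control lanes, at about 1 on soft gel and 2 on stiff gel and plastic. But I can imagine getting a weaker agrin band, even actin and a normal stiffness response in the controls, and still wrongly concluding that agrin matters. What would those checks miss?

The two RNAs differ in more than their target. A short control siRNA largely escapes antiviral sensing, whereas a 600-bp duplex in human cytoplasm activates PKR, OAS/RNase L and the RIG-I-like receptors. The result is translational arrest, RNA degradation, interferon production and often apoptosis. At 20 nM, I calculate roughly 8 μg/mL, nearly thirty times the control's mass and ample to trigger this. Some cancer lines have weak interferon signalling, but I wouldn't expect all these pathways to be missing.

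Would actin normalization rescue the comparison? I doubt it. Actin is long-lived, while activated mutant EGFR needs continued replacement, so three days after transfection phospho-EGFR per actin can fall simply because there is less receptor. Agrin could fall nonspecifically too, looking like a successful knockdown. Sick cells also attach and spread poorly after reseeding, which would blunt their stiffness response, and loading equal protein would hide the cell loss.

So I would draw the controls at about 1, 2 and 2 or slightly more for 0.5 kPa, 30 kPa and plastic. The long-RNA lanes will most likely show less agrin and less phospho-EGFR on all three, with a flattened stiffness response and the largest gap on stiff gel and plastic, if enough cells survive to blot. I can't predict the size of the drop, but it would mimic agrin dependence. I would switch to two independent 21-nucleotide agrin siRNAs and add total EGFR and viability measurements. Under your assumption, those knockdown lanes should lose agrin while matching control phospho-EGFR on every substrate.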